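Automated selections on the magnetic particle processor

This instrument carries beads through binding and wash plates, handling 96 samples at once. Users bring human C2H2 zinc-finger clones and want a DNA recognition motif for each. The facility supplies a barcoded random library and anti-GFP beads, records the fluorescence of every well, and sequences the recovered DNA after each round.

1. Make the eGFP fusions in wheat germ extract, using SP6 coupled transcription-translation at 5 µL per well per round. About half should give motifs, roughly triple the yield from human lysate and five times that from bacterial translation.
2. Score wells by replicated motif enrichment, because bright, correctly sized protein often selects nothing.
3. Retry failures in HEK293 lysate, since some proteins may need mammalian partners or modifications.
4. Before relying on these approximate ratios, check them with matched constructs and known binders on one plate.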